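Near pH 3.7, certain DNA dyes flash, allowing very fine imaging. However, fixed nuclei plunged into such acid shrink, for unknown reasons, even in nearly salt-free water where intuition predicts swelling. Fixation does not lock dimensions, and later treatments may defy sensible guesses.

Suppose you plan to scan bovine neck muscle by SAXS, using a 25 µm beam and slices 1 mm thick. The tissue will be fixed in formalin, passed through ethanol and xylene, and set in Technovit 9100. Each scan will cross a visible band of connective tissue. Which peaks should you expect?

This specimen also undergoes further chemistry after fixation, which can shift its internal spacings. Its filament lattice contracts, as the nucleus does, though not necessarily by the same mechanism. Searching at native positions could therefore suggest that no order remains.

Expect both muscle peaks, broadened, at about 1.4 times native q, and possibly no collagen peaks whatever. This unexplained outcome has a narrow evidence base, and cannot be predicted from toughness or from the effects of ethanol alone.

1. Scan unprocessed tissue and a piece removed just before embedding.
2. Divide the reference muscle positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹.
3. Refine on summed equatorial sectors, checking for a position ratio near √3.
4. Fit collagen only if summed meridional profiles show a 64–67 nm period. Never report missing peaks as missing collagen.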